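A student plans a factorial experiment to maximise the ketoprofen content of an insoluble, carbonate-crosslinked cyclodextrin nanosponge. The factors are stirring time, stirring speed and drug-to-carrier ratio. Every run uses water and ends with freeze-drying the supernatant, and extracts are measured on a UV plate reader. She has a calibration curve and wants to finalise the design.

Which step matters most? Dissolve the ketoprofen completely, trying 10 mg/mL in absolute ethanol. Stir with 5 mg/mL nanosponge for 48 hours, then filter out and dry the particles. This can load around ten times more.

Why would her factors miss that gain? Apparently only dissolved drug enters the network, and none of them lifts water's solubility limit. Keeping only supernatant also loses loaded particles.

What must she check? The polymer must remain a filterable solid in ethanol. Because support across drugs is thin, she should also measure loading from water and 50% ethanol, always collecting the solid.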